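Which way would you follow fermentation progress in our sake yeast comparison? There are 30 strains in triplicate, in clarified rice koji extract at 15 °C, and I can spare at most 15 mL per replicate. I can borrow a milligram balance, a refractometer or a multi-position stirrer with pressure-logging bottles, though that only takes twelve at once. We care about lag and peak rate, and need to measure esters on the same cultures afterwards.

Use the balance and follow CO2 loss. It handles all 90 cultures together without opening them, preserving volume and esters. The refractometer needs repeated sampling and an ethanol correction, while the pressure system would take eight runs.

1. Put 15 mL in identical 25 to 30 mL vials, with septa vented through a fine needle. Pitch equal cell numbers, around five million per mL, from matched precultures.
2. Arrange three randomised racks, each holding one replicate of every strain and two uninoculated evaporation blanks. Leave them still, since shaking small vented vials adds oxygen and can shift esters and worsen replicate agreement. This varies between setups, so check one strain both ways first if you want to mix them.
3. Weigh every 6 to 8 hours until past peak rate, then daily, allowing about half an hour a round. Each 10% of sugar fermented releases roughly 0.7 g, so there is ample signal.
4. Fit the blank-corrected curves, taking peak rate from the steepest slope and lag from where that tangent crosses zero loss.
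5. As each culture finishes, chill it, spin it cold and seal the supernatant in headspace vials, freezing them if the GC must wait.

Keep the balance at 15 °C if you can, because condensation on cool glass can swamp the early losses. Otherwise, take out a few vials at a time and wipe them. The pressure bottles are worth borrowing afterwards if your best four strains differ in lag by only a few hours.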